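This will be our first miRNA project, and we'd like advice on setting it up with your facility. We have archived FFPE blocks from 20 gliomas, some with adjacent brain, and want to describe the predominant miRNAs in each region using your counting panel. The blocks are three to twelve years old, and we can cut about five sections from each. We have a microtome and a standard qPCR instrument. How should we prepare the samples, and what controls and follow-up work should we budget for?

Use one section for H&E and have a pathologist mark tumor and adjacent brain, avoiding necrosis and hemorrhage. Cut the other four at 10 µm, after discarding the exposed surface, and scrape each region separately from unbaked slides. Change blades between blocks, and extract promptly with an FFPE kit that retains small RNAs, including DNase treatment.

Plan on 100 ng per sample in 3 µl, with absorbance ratios near 1.8 or above, and keep at least another 100 ng for follow-up. Low RINs are expected and miRNAs usually survive well. Pilot one twelve-sample cartridge with old and recent blocks and your smallest regions before cutting the rest.

Hybridization, ligation and negative controls are built in. Add synthetic spike-ins during extraction, and budget for an extraction blank and a shared reference RNA on each cartridge. Keep pairs together and spread block ages across runs. That means three to four cartridges. Adjacent brain may be infiltrated, so include non-tumor brain if available.

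The panel compares the same miRNA between regions well, but probe efficiencies differ, so the highest counts aren't necessarily the predominant miRNAs. Budget for RT-qPCR of about eight to ten candidates with synthetic RNA standard curves, roughly a few thousand dollars. Include expected brain miRNAs such as miR-9 and miR-124 even if they count low. The human v1 panel can miss abundant miR-124, which would inflate every other share in neuron-rich regions. Other versions may differ, so check with brain RNA in the pilot. If it is missed, multiply its qPCR ratio to each of at least two well-counted miRNAs by their counts, average, and recompute the shares, labeling that entry as qPCR-derived. For a broader check, consider small RNA sequencing of a few pairs using a low-bias protocol.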